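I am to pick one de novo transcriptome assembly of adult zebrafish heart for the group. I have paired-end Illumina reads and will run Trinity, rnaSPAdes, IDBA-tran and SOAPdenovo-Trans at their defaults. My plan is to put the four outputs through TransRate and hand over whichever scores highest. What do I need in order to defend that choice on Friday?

I must rank all four under RSEM-EVAL too, with identical reads and one minimum contig length. In model animals and plants, these scores order assemblers almost oppositely on average. RSEM-EVAL favors complete assemblies even when heavily duplicated, and TransRate favors lean ones even when fragmented. By picking TransRate, I would largely be picking the winner. Labs' results vary and the scores sometimes agree, so I need to see my own rankings. If either leader ranks low under the other score, I will measure full-length gene recovery and redundancy separately and choose on those.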